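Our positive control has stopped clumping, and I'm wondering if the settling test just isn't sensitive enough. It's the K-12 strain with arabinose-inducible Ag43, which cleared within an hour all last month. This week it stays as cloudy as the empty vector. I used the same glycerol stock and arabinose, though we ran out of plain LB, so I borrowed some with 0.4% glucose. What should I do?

The glucose is almost certainly the cause. It lowers cAMP and represses the arabinose promoter, so at 0.4% the cells make very little Ag43 even with arabinose present. Your settling test is probably reporting that correctly, and I would leave it as it is.

1. Get or make plain LB (10 g tryptone, 5 g yeast extract and your usual 5 or 10 g NaCl per litre). Start fresh overnights of the Ag43 strain and empty vector with the usual antibiotic.
2. Dilute 1:100 into plain LB and grow to an OD600 of about 0.4 to 0.5. If you only have overnights grown with glucose, wash them twice in plain LB first.
3. Induce exactly as you did last month. Typical conditions are 0.2% L-arabinose for two to three hours at 37 °C.
4. Alongside, grow and induce the Ag43 strain in the borrowed LB, so that the medium is the only difference.
5. Match the densities, mix and stand the tubes undisturbed, reading OD600 just below the surface at 0, 30 and 60 minutes.

If the Ag43 strain clears in plain LB but stays cloudy in the borrowed batch, you have your answer. Adding extra arabinose to the glucose medium is not a reliable workaround, because the repression remains.

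Should it fail in plain LB too, make fresh arabinose, restreak the stock on a selective plate and test two or three colonies. Only if those fail would I check the plasmid by digest or sequencing.

Repeat any arabinose-induced test strains grown in the borrowed medium this week, since their negative results cannot be trusted. That LB is still handy for keeping expression off in starter cultures, provided you wash it out before inducing.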